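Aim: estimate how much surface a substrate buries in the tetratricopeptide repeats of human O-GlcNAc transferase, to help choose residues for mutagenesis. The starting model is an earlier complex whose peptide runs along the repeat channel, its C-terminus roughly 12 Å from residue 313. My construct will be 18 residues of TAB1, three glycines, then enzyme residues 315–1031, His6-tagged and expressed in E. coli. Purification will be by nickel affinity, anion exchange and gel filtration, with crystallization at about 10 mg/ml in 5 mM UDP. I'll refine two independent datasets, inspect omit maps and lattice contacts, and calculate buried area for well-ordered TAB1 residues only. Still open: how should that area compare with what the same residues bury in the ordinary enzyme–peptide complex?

The comparison depends on whether the tether merely raises the peptide's local concentration or also dictates its pose. Three glycines and their flanking bonds span roughly 14 Å at full stretch, so a gap of about 12 Å leaves little slack, and starting at residue 315 changes the geometry slightly. However, the last TAB1 residues and the first enzyme residues can fray to supply more length. To change the area substantially, strain would have to shift the peptide's register or lift several residues from the channel. Local adjustment at the junction is more likely, because the asparagine ladder and active site hold the backbone at many points.

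A second consideration is that E. coli makes UDP-GlcNAc, so an active transferase carrying its own substrate may well glycosylate it during expression. If the segment includes the acceptor serine, the crystals could contain a product complex with UDP. Intact mass and the omit maps would reveal this. The sugar would sit in the catalytic site, however, and substrate and product peptides follow much the same path, so it should have little effect on burial in the repeats.

Lattice contacts, or a peptide donated by a neighbouring molecule, could also influence the pose. The channel is largely enclosed by the repeats, which limits packing effects, and the planned inspection should identify affected residues near its exit.

The well-ordered TAB1 residues should therefore bury about the same area as in the untethered complex, with differences of roughly 10–20% plausible from side-chain placement and end effects. The calculation should treat TAB1 as a separate chain, omit the linker and any sugar, and separate repeat contacts from catalytic-domain contacts. The result is a reasonable guide to mutagenesis, with least weight given to contacts immediately beside the linker.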